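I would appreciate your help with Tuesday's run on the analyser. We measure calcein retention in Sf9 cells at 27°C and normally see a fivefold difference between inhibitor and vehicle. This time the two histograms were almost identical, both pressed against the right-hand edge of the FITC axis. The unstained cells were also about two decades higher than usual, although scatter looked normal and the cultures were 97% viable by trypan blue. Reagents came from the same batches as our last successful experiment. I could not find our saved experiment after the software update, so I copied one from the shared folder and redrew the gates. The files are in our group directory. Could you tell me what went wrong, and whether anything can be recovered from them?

The copied experiment almost certainly brought a much higher FITC voltage or gain with it. Unstained cells contain no calcein, so their hundredfold rise points to the detector setting. The same increase would push both loaded samples off scale, making them look identical. Your normal scatter and viability give no reason to suspect the cultures.

To confirm this, compare the FITC settings in one of Tuesday's FCS files with those from your last good run. I can't open your directory from here, but most analysis programs show them in the file keywords, usually as $PnV or $PnG, where n is the parameter number. If they match, check the detector assignment and scaling, and run QC beads to see whether the update changed anything else.

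Recovery depends on whether the signal was clipped or is merely outside the plot. Extend the axis to its full range and inspect the uncompensated values, including FITC height if recorded. If two complete peaks appear within the detector's linear range, you can regate and calculate the ratio. If events are piled at the maximum value, their true brightness was never recorded, and rescaling cannot restore it.

It is also worth checking whether a neighbouring channel off the blue laser, such as PE, was saved. Calcein spills into it and may have stayed on scale, giving an approximate ratio after subtracting the unstained background. I would treat that as supporting evidence only. Otherwise, record the run as a technical failure that says nothing about the inhibitor.

For the repeat, enter the settings from the good file into a new experiment. Before recording, check that unstained cells sit in their usual place and that the inhibitor tube, your brightest sample, is at least half a decade below the top. Then keep the settings fixed, and export the template somewhere off the instrument computer so that it survives the next update.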